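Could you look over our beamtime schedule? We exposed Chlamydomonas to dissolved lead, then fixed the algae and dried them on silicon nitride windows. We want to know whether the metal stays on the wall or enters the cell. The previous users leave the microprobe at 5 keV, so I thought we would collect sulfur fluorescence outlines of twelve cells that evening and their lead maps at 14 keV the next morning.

That schedule could make wall-bound lead look like uptake. Fixed, dried cells can contract under a 5 keV beam, so by morning the wall could lie inside the boundary you recorded. Registering on a window corner cannot undo a change in the alga itself.

Ask for the energy change at the start. Photograph your twelve cells, tune on others, and complete all twelve 14 keV maps with full spectra. If zinc shows their boundaries, you can stop there. Otherwise, finish at 5 keV with the briefest dwell that gives an edge, and take fresh photographs to compare sizes.

After fitting and registration, check that edge against any native signal at 14 keV. A gap beyond about one beam width calls for less dose, or an outline from the earlier scan or photograph. Lead's M emission also overlaps sulfur, so phosphorus is the simpler outline here.

Not every lab sees this contraction, and its size is unsettled. Scan a spare alga twice at 5 keV to see how yours behave.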